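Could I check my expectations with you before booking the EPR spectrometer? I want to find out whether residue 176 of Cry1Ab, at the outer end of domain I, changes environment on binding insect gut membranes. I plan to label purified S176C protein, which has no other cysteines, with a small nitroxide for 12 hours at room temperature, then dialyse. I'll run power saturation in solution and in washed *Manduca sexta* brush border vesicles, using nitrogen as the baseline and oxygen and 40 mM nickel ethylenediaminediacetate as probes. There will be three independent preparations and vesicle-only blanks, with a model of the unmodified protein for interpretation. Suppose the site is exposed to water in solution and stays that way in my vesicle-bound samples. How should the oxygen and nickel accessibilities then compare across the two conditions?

I start from what the probes report, which is how often each collides with the nitroxide. Polar NiEDDA stays mainly in water, while oxygen favours the bilayer interior. The vesicles will dissolve extra oxygen, but with continuous gas equilibration its aqueous concentration is set by the partial pressure, so a label in water sees essentially the same amount in both samples.

Could replacing serine with labelled cysteine misfold the protein? It could, and a model of the unmodified protein wouldn't reveal that. However, a small nitroxide at an exposed site is usually well tolerated, and there are no other cysteines to mispair with. The same labelled protein is used in both conditions, so the damage would have to alter exposure differently on binding. That seems unlikely, and your supposition of continued exposure excludes it from this prediction.

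What else might fail to cancel? Binding slows tumbling and can change the label's intrinsic relaxation, so raw half-saturation powers may differ even at identical exposure. Subtracting each sample's own nitrogen value and dividing by its central linewidth largely corrects this. Washing also removes free label that could persist in the solution sample, inflating its apparent accessibility. That would have to be an appreciable part of the central line, which is unlikely after thorough dialysis and would show as three sharp lines.

I therefore expect similar accessibilities in solution and on vesicles, with high nickel accessibility and oxygen accessibility typical of an aqueous site in both. The depth parameter, the natural logarithm of oxygen over nickel accessibility, should stay about the same and probably be negative at 40 mM NiEDDA. Crowding near the membrane might lower both modestly, whereas lipid insertion would raise oxygen and sharply lower nickel accessibility. Your design suits this comparison, provided temperature, gas composition and final NiEDDA concentration match.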